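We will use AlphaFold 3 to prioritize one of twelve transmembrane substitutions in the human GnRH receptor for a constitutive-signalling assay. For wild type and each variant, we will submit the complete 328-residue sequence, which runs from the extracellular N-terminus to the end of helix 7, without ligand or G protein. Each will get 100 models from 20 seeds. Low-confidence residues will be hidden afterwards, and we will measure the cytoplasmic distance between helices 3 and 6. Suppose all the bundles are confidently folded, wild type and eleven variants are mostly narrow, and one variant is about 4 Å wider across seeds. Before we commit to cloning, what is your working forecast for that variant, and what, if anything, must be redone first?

A 4 Å widening between helices 3 and 6 points in the direction of activation, and its persistence across seeds makes sampling luck unlikely. Before crediting the substitution, though, I want to know whether anything else in that variant's models could be holding the bundle open.

Hiding uncertain residues doesn't undo their influence on a prediction. In many receptors, a floppy C-terminal tail could settle into the G protein cavity, wedge it open and then vanish from the display. But the human GnRH receptor ends essentially at helix 7, so there is no such tail to trim. Its N-terminus lies on the opposite face and is an implausible cytoplasmic wedge. The third intracellular loop is tethered at both ends, making it a less likely plug.

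No run includes a ligand or partner, and single substitutions should retrieve nearly identical alignments and templates. Masking could shift the apparent end of helix 6, but that won't matter when distances use the same confidently placed residues. I therefore read the widening as the program's response to the substitution.

Whether cells will agree is much less certain. AlphaFold's model frequencies aren't equilibrium populations, and twenty seeds share the same learned biases. A substitution that disrupts inactive packing might favour signalling, but it might just as readily impair folding. The human receptor has very little basal activity and reaches the surface inefficiently, so it has a considerable barrier to activation and little stability to spare. Confident coordinates say little about either problem.

I would clone this variant without redoing any predictions. It is the best lead of the twelve, but my working forecast is that it will show no convincing constitutive signalling. I would compare basal inositol phosphate accumulation with wild type and empty vector, measuring surface expression alongside so that poor delivery isn't mistaken for an inactive receptor. I am fairly sure a rerun is unnecessary, and moderately confident in the negative forecast.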